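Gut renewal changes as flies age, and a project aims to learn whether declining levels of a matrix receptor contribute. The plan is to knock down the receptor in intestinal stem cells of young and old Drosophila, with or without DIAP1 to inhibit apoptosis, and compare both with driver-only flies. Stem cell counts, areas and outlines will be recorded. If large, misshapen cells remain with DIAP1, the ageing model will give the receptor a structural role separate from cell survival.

**1. Would large, misshapen cells justify that addition to the model?**

They would not with these groups alone. Expressing DIAP1 without any knockdown enlarges adult fly intestinal stem cells, making large cells several times more frequent. Larger cells also have more convoluted outlines, regardless of DIAP1. The project could therefore credit the receptor with a change supplied by the inhibitor line, and carry that mistake into its account of ageing.

**2. What should be done at each age?**

Begin by including flies that express the same DIAP1 line from the same driver, without receptor RNAi. The enlargement is known for one line with esgSu(H), in the posterior midgut of mated females at 29°C, so establish the baseline for your own stock in both young and old flies.

Induce and image all four age-matched genotypes side by side. Check whether large cells make up more of the DIAP1-only population than of the driver-only population. If so, the line has shifted the baseline.

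Next, ask whether knockdown plus DIAP1 cells are larger than DIAP1-only cells of that age. This is the comparison that can support persistent enlargement.

For outlines, one practical option is to compare cells of similar area. Those above 50 µm² in projection are a usable subset, though their sizes may still differ between genotypes and ordinary controls may supply few. Analyse the whole population as well, since filtering by size can remove some of the receptor's real effect.

**3. Suppose DIAP1 restores stem cell counts, but the two DIAP1 groups are equally enlarged. What enters the model?**

Provided DIAP1 alone leaves counts unchanged, as it does in the known case, their recovery is an ordinary rescue and supports loss through apoptosis. The areas are inconclusive, because DIAP1 could have left the original enlargement in place or exchanged it for its own. Enter the survival role, and reserve the separate structural role for defects that go beyond age-matched DIAP1-only flies.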